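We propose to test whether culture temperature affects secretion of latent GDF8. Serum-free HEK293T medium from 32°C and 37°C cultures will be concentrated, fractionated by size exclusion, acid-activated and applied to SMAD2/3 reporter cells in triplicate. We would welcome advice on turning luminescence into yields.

Your readout sums everything in a mixture that drives one pathway, and such sums exaggerate the component they are named for. Rehydration scores do this when they count all fluid not passed as urine as retained, including water lost in stool.

Here, mock-purified medium can itself signal after acid, possibly through latent TGFβ. That would inflate your yields, proportionally most where expression is poor, and could distort the temperature effect. Untreated controls and dilution curves can both miss it.

Please define yield as the activity blocked by 100 nM GASP1, a selective antagonist. Convert non-saturating responses with and without it to mature GDF8 equivalents before subtracting. At each temperature, compare the remainder with empty-vector medium purified and acidified identically. Then confirm without acid, using reporter cells expressing the activating protease TLL2.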